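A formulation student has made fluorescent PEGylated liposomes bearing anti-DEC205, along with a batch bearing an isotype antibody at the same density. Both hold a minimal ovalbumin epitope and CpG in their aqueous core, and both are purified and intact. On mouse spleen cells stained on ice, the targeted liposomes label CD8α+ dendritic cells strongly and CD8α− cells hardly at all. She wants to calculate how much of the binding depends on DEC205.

Start from what can touch a cell. Measured fluorescence consists of background plus label held there by exposed parts of the reagent. When a minimal epitope is coupled directly to an antibody, it is exposed and can bind dendritic cells itself, although the evidence covers only one epitope. Exposed phosphorothioate CpG can also bind. Such conjugates need a competitor for each cargo.

Here both cargoes lie inside intact liposomes and cannot reach the cell surface. Their terms drop out, so ordinary isotype and receptor-blocking controls suffice, with no reason to compete or redesign the peptide.

Let B be background, R receptor-dependent binding, and N any remaining binding by the lipid surface or antibody framework. The unblocked signal is U = B + R + N. Saturating the receptor with unlabelled antibody leaves K = B + N. Subtraction gives R = U − K, so the receptor-dependent share is (U − K)/(U − B).

The procedure follows from those terms.

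1. Titrate the targeted liposomes and choose a subsaturating dose that is clearly above background. Use the isotype liposomes at the same particle dose and comparable brightness.

2. Incubate one aliquot of cells with 100 µg/ml unlabelled anti-DEC205 for 15 minutes, and another with buffer.

3. Stain both with targeted liposomes on ice. Prepare isotype-stained and liposome-free aliquots alongside, and wash them all alike.

4. Record median fluorescence for each subset, taking B from the liposome-free cells. Calculate the share wherever U clearly exceeds B, since a tiny denominator makes it unreliable.

5. Check that the isotype signal is close to K, as both estimate B + N.

A share near one on CD8α+ cells, with little isotype staining, can be read directly as DEC205 targeting. Any claim about uptake or T-cell priming needs its own measurement in vivo.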